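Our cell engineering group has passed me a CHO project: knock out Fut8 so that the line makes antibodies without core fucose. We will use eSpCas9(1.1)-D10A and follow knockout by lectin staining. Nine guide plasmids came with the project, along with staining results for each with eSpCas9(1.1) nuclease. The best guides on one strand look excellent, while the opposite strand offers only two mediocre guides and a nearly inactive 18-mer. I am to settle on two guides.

I should not write off that second strand. Weak cutting by a high-specificity nuclease does not establish how a guide will behave in a nickase pair, and a short spacer does not disqualify it either. I will combine all three with each PAM-out partner within roughly 100 bp and transfect with our D10A enzyme in three independent replicates. Background-subtracted knockout divided by transfected fraction will decide the ranking. Rescue is not assured in hamster cells, but a guide leaves my list only when every pair containing it clearly loses.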